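Can a part matter if breaking it changes nothing? Replace a plant immune receptor's recognition domain, and its former target may still be captured with it, although the immune response is gone. The rest of the receptor sustains the association, disguising a successful switch.

Lamins, which form a mesh lining the nucleus, offer another disguise. A mutant that assembles poorly can sit in the right place, held by its lipid anchor. Each measurement has two supports, and survives losing one.

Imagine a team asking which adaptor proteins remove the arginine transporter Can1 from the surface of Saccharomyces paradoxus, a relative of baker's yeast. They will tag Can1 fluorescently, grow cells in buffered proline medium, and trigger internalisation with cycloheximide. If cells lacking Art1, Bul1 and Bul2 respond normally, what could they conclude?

Like the lamin's position, the transporter's could be reached in more than one way. The deleted adaptors might normally contribute, as the recognition domain does, and be wrongly dismissed. The team could call them dispensable only under those conditions.

In Σ1278b baker's yeast, cycloheximide internalises Can1 without all three on proline, but needs Bul1/2 on ammonium. Nobody knows why, so there is no equivalent of the anchor to remove. One changes the medium instead.

To see whether the relative behaves alike, the team should also grow their strains on 10 mM ammonium sulfate, omitting arginine, lysine and histidine, which may recruit Art1. If they must keep proline, they should try ammonium as the trigger, deleting YPT6 to block recycling.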